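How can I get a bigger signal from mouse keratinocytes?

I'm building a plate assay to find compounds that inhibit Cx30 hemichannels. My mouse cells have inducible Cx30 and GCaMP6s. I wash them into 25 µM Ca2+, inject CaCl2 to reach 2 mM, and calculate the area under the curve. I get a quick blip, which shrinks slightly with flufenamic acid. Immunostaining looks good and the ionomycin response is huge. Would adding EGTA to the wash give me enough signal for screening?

Removing more Ca2+ is the standard way to open hemichannels, but your area measures the cell's entire Ca2+ response, which can shrink even as more channels open. In Cx26 keratinocytes, a spike in the first 20 seconds is followed by a wide wave peaking around two to three minutes. That wave accounts for the bulk of the area, and dropping the preincubation from 60 to 20 µM can remove it. Your lone blip could be the same problem, so leave out the EGTA and try more Ca2+ first.

The wave may be release from internal stores that run down during deprivation. This is unproven, and the behavior may not carry over to mouse cells with Cx30. Here is how to check.

1. Induce for about 24 hours and use confluent wells. Uncontrolled expression of leaky channels kills cells.
2. Equilibrate separate wells at, say, 25, 60, 100 and 200 µM Ca2+ for 15 minutes at room temperature. This is the comparison that matters most.
3. At each level, include unblocked wells, uninduced wells, 100 µM flufenamic acid and a selective blocker if available. Use every well only once.
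4. Read once per second for 20 seconds to obtain F0, inject to 2 mM, and continue for ten minutes. Verify delivery, since the wave needs a final concentration above roughly 0.5 mM.
5. End with about 0.4 µM ionomycin. A peak clearly above the earlier response shows that the sensor was unsaturated.
6. Compute mean (F − F0)/(peak ionomycin F − F0), and integrate from the Ca2+ injection until just before ionomycin.
7. Inspect unblocked traces for both phases, and screen at the starting level that best distinguishes them from blocked ones.

If no level produces a wave, your cells may simply lack it. Treat area as a possibly nonlinear index, and use dye uptake to check any compound that pushes traces below baseline.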